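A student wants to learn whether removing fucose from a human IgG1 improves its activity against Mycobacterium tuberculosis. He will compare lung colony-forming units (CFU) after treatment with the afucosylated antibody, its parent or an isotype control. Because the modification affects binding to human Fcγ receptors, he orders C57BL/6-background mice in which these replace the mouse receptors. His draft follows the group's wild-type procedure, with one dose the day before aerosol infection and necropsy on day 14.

**1. Why might his draft make the two antibodies look alike even if one is better?**

Without any treatment, FcγR-humanized mice can have fewer lung bacteria at two weeks than wild-type animals. The gap, whose cause is unknown, largely closes by four weeks. Starting from a low control burden, both antibodies could push counts toward the detection limit, where they are hard to tell apart.

**2. How should he revise the schedule?**

He should move necropsy to about day 21 and dose twice, for example with 50 μg intraperitoneally on days −1 and 10. The extra week lets control burdens rise, and the repeat dose sustains exposure. The mice's response to human IgG generally takes four to five weeks to build, so it gives him little reason to finish sooner.

**3. How can he check that this suits his colony?**

Day 21 is not a proven optimum. He can infect untreated mice of both strains in one aerosol run and plate seven or eight per strain at each of weeks two, three and four. He should pick the earliest time when humanized counts approach wild-type counts and clearly exceed the detection limit.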